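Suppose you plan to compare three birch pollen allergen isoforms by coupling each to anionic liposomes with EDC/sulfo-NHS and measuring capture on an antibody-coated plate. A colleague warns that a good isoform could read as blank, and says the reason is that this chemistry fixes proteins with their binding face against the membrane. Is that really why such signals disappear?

Wrong orientation is only a possibility. Roughly, signal depends on amount attached × fraction intact × fraction accessible × binding strength. Coupling might lower any of the first three, so a blank cannot identify the fourth. Such silencing is known for a viral protein on anionic liposomes, which justifies precautions with allergens.

To remove coupling from the expression, titrate uncoupled silent and working isoforms against the antibody by ELISA, detecting a shared tag and including blocker-only wells. If both bind, suspect coupling. For the comparison itself, attach all three through the same biotinylated C-terminal Avi-tag.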